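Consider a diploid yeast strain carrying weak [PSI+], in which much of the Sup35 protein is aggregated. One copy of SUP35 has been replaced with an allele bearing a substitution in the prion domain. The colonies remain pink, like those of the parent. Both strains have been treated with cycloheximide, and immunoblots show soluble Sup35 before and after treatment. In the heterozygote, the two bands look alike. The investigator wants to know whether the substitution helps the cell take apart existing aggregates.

Similar bands do not rule out disassembly. Cycloheximide stops synthesis, but aggregate ends keep capturing monomer. In a weak, slowly fragmented variant, capture exceeds release and the soluble pool normally falls. A mutant that enhances release may only cancel this fall, so demanding a rise produces false negatives. The proper reference is the wild-type change over the same interval.

1. Prepare strains with the same prion variant and matched total Sup35, one with two wild-type copies and one with a wild-type and a mutant copy.
2. Sample at least five log-phase cultures of each. Split each between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride, which inhibits the fragmenting chaperone Hsp104.
3. Sample again after about 100 minutes, adjusting the time from a wild-type pilot.
4. Measure soluble Sup35 by gel entry after incubation in 2% SDS at 53°C, and total Sup35 after boiling. If you centrifuge instead, confirm that the supernatant signal is monomeric, because aggregates shrink during treatment.
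5. Calculate R = soluble after / soluble before for every culture and treatment.
6. Check on semi-denaturing agarose gels that polymers shrink with cycloheximide and are larger when guanidine is included.

Infer enhanced resolubilization only when two differences are statistically supported. With cycloheximide alone, the mutant's R must exceed the wild-type R, although it need not exceed 1. Guanidine must also lower the mutant's R, restoring the decline. This shows that the soluble protein can still be captured, which argues against a simple failure to join aggregates. Wild type with guanidine reveals the inhibitor's general effect.

Pink colonies are compatible with a positive result, since curing is not required. Before accepting a negative, try a higher mutant-to-wild-type ratio. The assay infers release indirectly and establishes neither its rate nor net clearance. Its support rests on one mutant and a kinetic model, so measure the baseline for every variant.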